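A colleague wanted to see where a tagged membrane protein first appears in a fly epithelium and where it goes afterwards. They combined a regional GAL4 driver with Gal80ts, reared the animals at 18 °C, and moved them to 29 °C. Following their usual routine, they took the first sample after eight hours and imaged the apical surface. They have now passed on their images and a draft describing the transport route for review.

The sampling probably starts too late to support a route. Strong expression often needs a night, but detectable expression can come much sooner. For Notch in the wing disc, two hours of induction can label single cells among unlabelled neighbours, while the protein is still in the endoplasmic reticulum (ER). By eight hours, molecules of different ages may occupy several compartments.

I recommend repeating the experiment with a two-hour shift. Fix one set at once, and move the remainder back to 18 °C for fixation one, two and four hours later. Inspect the driver's territory at high power for isolated cells, judging background outside it. Image their entire depth, because an apical view can miss the perinuclear ER puncta.

Use Calnexin to distinguish those puncta from endosomes, then check for orderly movement through Golgi, surface and endosomes with suitable markers. The isolated cells make clones unnecessary.

Evidence beyond Notch with one driver is lacking here, so calibrate first. Merging cells call for less induction, and an empty domain calls for more.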